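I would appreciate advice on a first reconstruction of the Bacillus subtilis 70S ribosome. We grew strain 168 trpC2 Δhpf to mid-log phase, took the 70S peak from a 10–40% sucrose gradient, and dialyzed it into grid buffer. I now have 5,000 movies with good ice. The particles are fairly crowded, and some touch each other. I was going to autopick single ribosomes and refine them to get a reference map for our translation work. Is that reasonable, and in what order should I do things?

Yes, ordinary single-ribosome processing suits this sample. A dialyzed 70S fraction needs extra thought when the cells make long-form hibernation promoting factor (HPF). There, ribosomes carrying an HPF dimer can apparently capture partners after the gradient, putting true 100S particles on the grid. Wild-type B. subtilis makes that protein, but your strain has the gene deleted. With the linker absent, you can read touching particles as crowding.

1. Correct the movies for beam-induced motion, with dose weighting, and estimate the contrast transfer function (CTF). Discard images with poor fits, heavy drift or crystalline ice.
2. Autopick a few hundred micrographs using a particle diameter of about 250 Å. Inspect the picks, and set the minimum spacing low enough to retain close neighbors.
3. Pick the full dataset and remove duplicates. Extract boxes around 400 to 450 Å wide, binned for speed.
4. Run 2D classification to remove ice and debris. Keep classes with a sharp central ribosome, even if a blurred neighbor appears at the edge.
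5. Generate an initial model and run 3D classification. Set aside free 50S subunits and damaged particles, and separate the tRNA occupancy or subunit rotation states that matter to you.
6. Re-extract the chosen particles unbinned and refine with independent half-sets. Follow with CTF refinement and per-particle motion correction, then refine again.
7. If the small subunit is blurred, refine it locally with a soft mask, treating its head separately if necessary.
8. Report resolution at a half-map Fourier shell correlation of 0.143, and inspect local resolution and the spread of viewing directions before building a model.

You do not need to search for dimers or prepare another control strain. If overlap costs you too many particles, dilute the sample for the next set of grids.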